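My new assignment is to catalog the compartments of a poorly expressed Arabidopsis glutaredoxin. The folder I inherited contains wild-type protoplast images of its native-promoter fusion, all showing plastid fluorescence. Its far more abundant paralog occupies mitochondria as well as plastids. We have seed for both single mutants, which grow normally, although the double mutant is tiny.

I cannot exclude mitochondria yet. With that abundant, apparently redundant partner present, a second pool could stay invisible even if I turn up the laser. My priority is to image this construct in the paralog's verified knockout and in wild type together, keeping settings equal. I will also try a strong-promoter version in wild type. If both tests light up mitochondria, I will report that location and those conditions, but overexpression alone might mean mistargeting. There is little precedent for this effect, so I will also seek confirmation in wild-type organelle proteomics.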